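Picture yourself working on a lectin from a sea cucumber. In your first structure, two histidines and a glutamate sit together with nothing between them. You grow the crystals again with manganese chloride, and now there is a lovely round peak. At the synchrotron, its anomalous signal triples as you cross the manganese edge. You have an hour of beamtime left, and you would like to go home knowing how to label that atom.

Collect on both sides of the zinc edge too, at 9.60 and 9.70 keV, using the same crystal. Do likewise for any other metal in a fluorescence spectrum excited at about 12 keV. Why, when you added only manganese? Stray zinc generally grips those ligands harder, and it can dominate even a site that needs your salt to fill. A site that is half zinc would still give roughly your tripling. So scale the site's peaks to the sulfur peaks and compare across each edge. If both edges show jumps, report a mixture.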